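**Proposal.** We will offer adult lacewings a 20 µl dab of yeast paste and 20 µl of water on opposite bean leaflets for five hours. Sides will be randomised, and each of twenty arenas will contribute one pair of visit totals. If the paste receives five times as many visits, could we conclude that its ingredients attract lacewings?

**Review.** Repeat visits by one insect might seem to inflate the sample size, but you count each arena only once.

My concern is that the control removes the whole deposit along with its ingredients. Simply occupying a site can produce an effect, which is then mistaken for a specific activity. In prime editing, for example, bringing the DNA-nicking enzyme to a gene can lower its protein output without any edit, for unknown reasons. A control that never targets the gene misses this.

Your paste will sit there all session, while the water may disappear within ninety minutes. A fivefold difference could therefore overstate or invent attraction to yeast. Drosophila suzukii favours even plain agar over water severalfold, and lacewings need checking for the same habit.

Please run the paste directly against equal droplets of additive-free agar, piloted to last five hours. Add agar against water to measure the blank's own appeal. Analyse the pairings separately, and claim attraction to the ingredients only if paste beats agar.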